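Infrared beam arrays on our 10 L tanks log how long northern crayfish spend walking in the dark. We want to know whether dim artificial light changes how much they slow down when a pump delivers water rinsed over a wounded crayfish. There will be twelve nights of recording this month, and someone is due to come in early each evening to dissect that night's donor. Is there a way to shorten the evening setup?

You can dissect just once. Combine the filtered cut-surface washings of three donors, at 100 mL apiece, and promptly store nightly portions at −20°C. Expect about a month of activity, even at one donor per 10 L of working solution. Each evening, thaw a portion, add nine volumes of water, and pump 20 mL per tank within 3.5 hours. You will kill a quarter as many crayfish, and changing donors will no longer blur your lighting effect. Success varies between labs, so verify every night's response against water-only tanks.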